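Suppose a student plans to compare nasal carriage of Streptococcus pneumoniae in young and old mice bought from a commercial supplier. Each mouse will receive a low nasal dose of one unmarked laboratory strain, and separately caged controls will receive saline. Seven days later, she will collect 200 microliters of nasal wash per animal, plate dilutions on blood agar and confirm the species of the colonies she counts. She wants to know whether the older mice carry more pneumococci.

Question 1. When can a correctly identified nasal culture give a false impression that an inoculum has established?

Answer. It can do so when another strain of the same species is present. Purchased mice given a low nasal dose of Staphylococcus aureus can yield a different S. aureus strain, with none of the inoculum detectable. Even the multilocus sequence type can agree. The likely explanation is that the animals arrive with a resident strain that keeps the new one out. Such experiments need arrival cultures and spa typing of recovered colonies against the administered strain.

Question 2. Does this student need those measures?

Answer. No, because her inoculum is S. pneumoniae. Her mice may well carry S. aureus, and it may grow on her plates, but it will not pass a pneumococcal species test. That holds whether it comes from the supplier, the facility or someone's hands. Spa typing distinguishes S. aureus strains from one another, so it would add nothing to her count. Species confirmation already makes the distinction she needs.

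Question 3. How should she obtain and compare the burdens?

Answer. She should first plate the inoculum to check the dose. On day seven, she should dilute each wash serially, spread a known volume and incubate the plates at 37 °C in 5% carbon dioxide. On a plate with well-separated colonies, she should count those that look like pneumococci and confirm representatives, for example by optochin susceptibility and bile solubility. The saline controls get the same treatment.

Colony-forming units per wash equal the confirmed count multiplied by the dilution factor and by the wash volume divided by the plated volume. If she expects 60 colonies from 50 microliters of a tenfold dilution, that would mean 60 × 10 × 200/50, or 2,400. Washes without pneumococci are recorded as below the detection limit. She should compare the age groups on a log scale using these species-confirmed counts, with no strain typing.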